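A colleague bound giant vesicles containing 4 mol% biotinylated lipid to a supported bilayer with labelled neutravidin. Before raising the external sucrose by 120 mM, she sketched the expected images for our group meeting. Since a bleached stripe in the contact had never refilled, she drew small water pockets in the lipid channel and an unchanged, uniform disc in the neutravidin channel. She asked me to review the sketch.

Redraw the neutravidin disc with small dark holes near its edge, a largely intact centre and no prominent bright rims. The bleached stripe tested only thermal motion. A water pocket stretches bonds and drives them toward close contact far harder than diffusion does, so even this crowded layer can move aside intact. Crowding keeps the pockets small and peripheral, but they still lose essentially all linker signal. Evidence that bonds survive comes from few vesicles, so check that total background-subtracted contact fluorescence, corrected for bleaching, holds steady as the holes open.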